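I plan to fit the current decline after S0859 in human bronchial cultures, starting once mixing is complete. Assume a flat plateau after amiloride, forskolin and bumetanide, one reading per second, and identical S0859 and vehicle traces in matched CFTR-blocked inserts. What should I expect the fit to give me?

Rundown is the obvious concern, but your plateau is flat. The subtler risk in timing one blocker's effect is that it moves another contributor to the signal. Isradipine possibly does this in kidney calcium waves, blocking T-type channels alongside its L-type target.

S0859 can evoke a small early rise in bronchial cultures, mimicking delayed inhibition. Its sensitivity to CaCCinh-A01 suggests calcium-activated chloride channels. However, that rise survives CFTR block, so it would separate your two control traces. As they coincide, there is nothing to exclude, suppress or subtract.

Expect a modest decline to a new plateau. Fit I(t) = I∞ + A·exp(−t/τ) from the end of mixing, as planned, and report τ as an apparent time constant that includes drug access.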